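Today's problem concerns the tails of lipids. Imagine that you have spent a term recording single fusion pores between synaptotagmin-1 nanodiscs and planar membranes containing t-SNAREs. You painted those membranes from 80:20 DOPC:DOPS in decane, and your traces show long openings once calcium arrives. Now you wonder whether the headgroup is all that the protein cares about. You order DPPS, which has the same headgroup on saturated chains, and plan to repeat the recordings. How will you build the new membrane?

You will have to deliver the lipid from water. Painting depends on dissolved lipid, and DPPS dissolves so poorly in decane that you risk getting no membrane, or one short of DPPS. Neither warming nor premixing in chloroform is a dependable rescue, and retreating to DOPS discards the chain packing you came to study. Hydrated lipid, however, can form a bilayer if decane comes last.

Begin with 30 mM total lipid in pure water. Each mass is total concentration times volume times mole fraction times molecular weight, so one milliliter takes 18.9 mg of DOPC and 4.5 mg of DPPS. Combine 5 µL with 1 µL of t-SNARE liposomes, at about 400 µM lipid and 400 nM protein. That spares you fusing them in later. Place the drop over the aperture, lay the cup horizontally in a vacuum desiccator, and dry it for 60 minutes.

Mount it promptly and fill the interior, the trans side, with 25 mM HEPES, 10 mM KCl, pH 7.4. The hole is now blocked with lipid, so press firmly on the cup's top until a little buffer passes through. Fill the cis side with 25 mM HEPES, 100 mM KCl. Only now do you pick up a brush, dip it in plain decane, and reseal the hole.

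Follow thinning by capacitance, exchange the cis buffer to clear loose material, and add your v-SNARE nanodiscs once the baseline is quiet. If you get several pores, reduce the t-SNARE. Remake your DOPS controls this way too, or you will have changed both preparation and lipid.

Remember that these membranes contain decane, and that the evidence for their composition is limited and indirect. Test yours with 0.5 mM free calcium. Synaptotagmin-1 pores should grow larger and more stable in DOPS but not DPPS, while synaptotagmin-7 openings should still lengthen roughly tenfold in DPPS.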